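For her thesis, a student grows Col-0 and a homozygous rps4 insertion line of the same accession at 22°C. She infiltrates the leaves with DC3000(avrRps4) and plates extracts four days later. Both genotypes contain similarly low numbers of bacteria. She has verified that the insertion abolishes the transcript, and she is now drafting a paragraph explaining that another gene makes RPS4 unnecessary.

**Question 1. What is wrong with her explanation?**

Her counts show only that RPS4 was not detectably required at 22°C. Columbia has backup resistance, partly dependent on its SNC1 gene, that can fail with just two degrees of warming. The same knockout may therefore be fully susceptible at 24°C while wild type stays resistant. Going to 28°C would hide the difference again, because wild type also becomes susceptible.

**Question 2. How should she measure the gene's contribution?**

Above all, she should grow and infect new plants at 24°C. That window comes from a single laboratory, and others have had mixed results, so she should check it against a 22°C batch and repeat independently.

She should log temperature beside the leaves and maintain eight-hour days, 70% humidity and a fixed light level within 90–140 µmol photons/m²/s. At four weeks, separate plants of each genotype receive avrRps4 or empty-vector bacteria at 5×10⁴ CFU/mL, with counts on days 0, 2 and 4.

For a given day, protection equals the mean log10 count with empty vector minus the mean log10 count with avrRps4. Subtracting the knockout's protection from the wild type's gives the nonredundant contribution, which she reports with temperature and accession.

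**Question 3. How should she follow up the possible outcomes?**

If both genotypes remain equally well protected, she should go slightly warmer, although some backups persist. If wild type is unprotected, she should suspect overheating or a failed assay. Reduced empty-vector growth in the mutant indicates elevated basal defense.

If only the knockout loses protection, she has exposed the role of RPS4. To identify the backup, she can compare wild type, rps4, an SNC1 knockout and the double mutant at both temperatures. SNC1 is likely to explain only part of the masking, so the paralog RPS4B also deserves testing.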